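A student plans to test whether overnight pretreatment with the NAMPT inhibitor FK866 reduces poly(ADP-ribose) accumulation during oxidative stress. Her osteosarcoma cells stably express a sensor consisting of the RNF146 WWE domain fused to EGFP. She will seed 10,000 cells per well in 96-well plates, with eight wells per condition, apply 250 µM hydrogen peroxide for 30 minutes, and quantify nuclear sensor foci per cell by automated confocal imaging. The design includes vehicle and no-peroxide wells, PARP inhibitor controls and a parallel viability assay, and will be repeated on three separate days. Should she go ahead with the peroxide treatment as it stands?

I need the peroxide to produce a clear PAR signal in vehicle cells without destroying them. Assuming 100 µL per well, 250 µM supplies 25 nmol, or about 2.5 pmol per seeded cell. That is an ample dose for strand breaks and PARP1 activation. FK866 could change cell number and hence dose per cell, but I wouldn't expect a large difference overnight, since NAD depletion generally precedes ATP loss and death. Her nuclear counts and viability assay would expose one.

Could the medium remove the peroxide? If it contains 1 mM pyruvate, the half-life could be only several minutes. But peroxide enters cells and damages DNA quickly, so she would still deliver a substantial pulse, equally to both groups.

Timing deserves more thought, because PAR rises within minutes and PARG degrades it rapidly. Thirty minutes may be past the peak. Still, she needs a measurable difference at a common time, which need not be the maximum, and at this dose I expect some continuing damage and repair. If the response has faded, her vehicle wells with and without peroxide will show that on the first day, so she wouldn't mistake a failed stimulus for an FK866 effect.

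I also wonder whether foci could be oxidatively aggregated sensor. The WWE domain recognizes iso-ADP-ribose within PAR chains, and the PARP inhibitor wells directly test whether the foci depend on PAR synthesis. Sensor binding may stabilize the polymer somewhat, but both groups use the same stable line. Eight wells per condition should control technical noise, while the three days provide the independent replication.

I see little risk of a misleading result that her existing controls would miss. She should go ahead with the peroxide treatment as planned.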